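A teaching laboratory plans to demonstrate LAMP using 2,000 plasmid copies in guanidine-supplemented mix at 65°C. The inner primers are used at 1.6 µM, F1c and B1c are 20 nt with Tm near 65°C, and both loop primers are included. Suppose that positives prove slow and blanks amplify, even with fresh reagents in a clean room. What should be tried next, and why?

Model answer: The design applies a rule for two-strand binding to sequences that act by intramolecular folding. Because a fold keeps its partners close together, the rule probably overestimates the length required. Longer oligonucleotides may also misfold and associate more readily.

F1c and B1c are such sequences, so FIP and BIP may be contributing to both faults. Redesigning elsewhere immediately could discard a usable site.

The next step is to shorten both stems from their 5′ ends, which often improves speed or background. Trimming only one may leave more background. Since the optimum varies between sets, test pairs at about 17, 15-16, 14 and 12 nt (Tm roughly 57 down to 40°C), holding the rest constant. Incubate replicate positives and blanks for 90 minutes. Grade each pair's worst blank as minimal signal, weak endpoint signal, amplification after 45 minutes or amplification before then. Select the fastest pair in the cleanest grade, and change target site if none is clean.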